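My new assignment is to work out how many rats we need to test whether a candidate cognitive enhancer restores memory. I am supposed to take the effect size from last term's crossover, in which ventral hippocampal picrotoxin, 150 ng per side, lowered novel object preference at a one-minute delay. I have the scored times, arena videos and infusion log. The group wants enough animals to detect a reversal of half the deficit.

These scores arise from rats sampling and choosing while the drug is acting. Despite its subconvulsive label, this dose can cause seizure signs in most rats within 5–30 minutes, with no aversive stress, and can reduce sampling. If I simply halve the deficit and calculate power, I could design an experiment in which an anticonvulsant passes for a memory enhancer.

So my first and biggest job is rescoring the videos for wet dog shakes, facial twitching, wild running, clonic movements and lost posture. I will tabulate signs for every infused rat, noting unfilmed periods. Without electrophysiology, nonconvulsive seizures remain possible.

Before looking at outcomes, I will set exclusions for convulsions and for exploration under 5 seconds in either phase. Then I will compare sampling and line crossings between treatments. Thirty seconds is roughly adequate exposure, but a treatment difference still counts.

Next I will compare (novel − familiar)/(novel + familiar) directly between treatments and see whether the deficit tracks milder signs or short sampling. I will test the treatment-by-object interaction on raw times, then each object. Extra time at the familiar one suggests forgetting, while less time at the novel one could mean altered salience or novelty processing.

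If the deficit survives without signs or reduced sampling, I can base power on half of it. Otherwise I will report confounded novelty preference and request a lower-dose pilot first, observing from infusion through testing. I cannot presume that 100 ng is clean, as it can do the same things.

I also need counterbalanced muscimol sessions, because dorsal inactivation can impair even one-minute recognition. Ventrally I will try 250 ng, since 500 ng can have nonspecific effects. Impairment with picrotoxin alone would suggest disruption of connected regions.

The evidence is narrow, other labs' findings vary, and seizures are not an established cause of the deficit. I will confirm the effect in our rats before we order the full cohort.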